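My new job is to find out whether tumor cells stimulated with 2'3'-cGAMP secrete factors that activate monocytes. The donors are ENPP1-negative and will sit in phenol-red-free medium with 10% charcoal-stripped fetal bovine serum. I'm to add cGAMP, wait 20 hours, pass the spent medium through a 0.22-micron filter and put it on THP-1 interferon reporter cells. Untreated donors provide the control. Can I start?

Nothing here removes the stimulus before transfer. The plan seems to leave that to the serum, and this serum has been through an extra manufacturing step. Whenever I rely on an incidental activity in a modified reagent, I may be relying on something that is no longer there, however much protein is left.

Ordinary serum would degrade cGAMP through its ENPP1. Without that cleanup, my own dose would pass through the filter and could activate the reporters directly. I'd announce a secreted factor, and untreated donors wouldn't expose the mistake.

Stripped serum can indeed lack that activity, although charcoal is meant to take out small molecules. Nobody has established why, or whether all products behave alike. With these donors, I should expect most of the cGAMP to be there next morning.

So I'll amend the plan. After stimulation I'll wash the donors thoroughly, then collect into fresh medium. I'll take dosed, cell-free wells through the same steps, measure cGAMP in everything I transfer, and give some reporters that concentration alone for comparison.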